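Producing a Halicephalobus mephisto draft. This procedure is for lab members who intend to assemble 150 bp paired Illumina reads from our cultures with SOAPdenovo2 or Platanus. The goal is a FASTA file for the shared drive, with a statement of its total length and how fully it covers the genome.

1. Estimate heterozygosity from the raw reads with GenomeScope. This gives a yardstick, around 1% for this worm, that is independent of any assembly.
2. Make several assemblies, including Platanus runs with k-mer steps between 2 and 30. SOAPdenovo2 can shatter this genome at widely different k values, so varying k alone may get you nowhere.
3. Record each total with a 200 bp minimum and again with a 1 kb minimum. Never favour a draft for being longest. A shattered one is inflated by roughly half, mainly in that size interval, and still lacks some 5–10% of the genome.
4. Map the reads to each draft with BWA-MEM and count SNPs per base with BCFtools. A rate far below the yardstick, together with sharp shrinkage in step 3, identifies an inflated draft. N50 shows only that it is fragmented.
5. Rerun any such draft with a different setting or assembler. Cutting at 1 kb merely makes it too short and costs real genes. Deposit a contiguous draft that passes, along with both totals and both heterozygosity values.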